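To measure how often the genetic element Ty1 moves, yeast researchers count cells that acquire a marker when it does. Extra growth before counting lowers the answer, probably because cells without Ty1 activity divide faster. Even a permanent change can fade from a population if its bearers fall behind.

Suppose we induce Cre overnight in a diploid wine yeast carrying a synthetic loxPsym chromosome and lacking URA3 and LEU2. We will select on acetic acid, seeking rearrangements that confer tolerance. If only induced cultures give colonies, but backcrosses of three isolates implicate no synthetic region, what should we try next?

Again, growth intervenes between a taxing event and its assessment, allowing unaffected cells to advance.

- Ty1 activity matches Cre recombination.
- Unmarked cells match cells that escape Cre.
- Regrowth matches overnight induction and colony formation.

We may therefore be mapping isolates with no rearrangement, and could wrongly abandon the chromosome. This needs checking in wine yeast, but in haploid ethanol selections most colonies can be unrearranged despite an empty control. Their tolerance is unexplained.

Before crossing more, estimate the rearranged fraction by PCR across loxPsym sites in random colonies, sequencing some negatives. Prompt plating helps with Ty1, but wouldn't exclude escapers here. Repeat with a reporter that Cre flips to Leu+, select on acetic acid without leucine, and genotype those isolates too before choosing any to backcross.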